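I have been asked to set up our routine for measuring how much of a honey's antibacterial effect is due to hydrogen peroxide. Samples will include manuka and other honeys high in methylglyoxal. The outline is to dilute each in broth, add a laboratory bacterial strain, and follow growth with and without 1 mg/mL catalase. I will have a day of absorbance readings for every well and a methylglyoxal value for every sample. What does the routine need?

A quick subtraction would label every hour recovered by catalase as peroxide, and could overstate it in these samples. That much catalase usually removes some of the delay caused by reagent methylglyoxal (MGO) in broth. The enzyme might bind MGO, or it might clear peroxide from the stock or the culture. Neither explanation is confirmed, and neither is the rescue within actual honey.

So my essential addition is an MGO series, with and without catalase. I will match it using mg/L = honey % w/v × MGO in mg/kg ÷ 100. I still need untreated, sugar-only and catalase-only wells, though none of them can show the rescue.

At doses that allow eventual growth, I will time replicates to 10% of maximal absorbance. If catalase leaves the MGO delay alone, I have nothing to subtract. If it shortens that delay beyond scatter, I will try a range, running from the hours recovered in honey minus those recovered in MGO, floored at zero, up to the full honey figure. That correction is unproven and assumes additive delays and comparable MGO behaviour. Our report form will show any MGO rescue and call the uncorrected figure an upper estimate.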